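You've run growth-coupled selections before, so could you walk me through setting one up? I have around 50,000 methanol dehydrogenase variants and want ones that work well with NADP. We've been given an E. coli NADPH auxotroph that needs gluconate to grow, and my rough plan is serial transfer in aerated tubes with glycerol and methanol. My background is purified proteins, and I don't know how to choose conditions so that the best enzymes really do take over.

Your plan is sound, provided you wean the cells off gluconate gradually and keep growth dependent on methanol.

1. Check the genotype. Strains lacking icd need about 3 to 5 mM 2-oxoglutarate or glutamate throughout. Keep frmAB intact to clear formaldehyde.
2. Pilot the parent enzyme and empty vector in minimal medium with 20 mM glycerol and 0, 50, 200 and 500 mM methanol at 30 °C. Include gluconate as a positive control. Start where the parent barely grows, or at 500 mM if it never does.
3. Collect at least 500,000 transformants, induce with gluconate present, then wash three times.
4. Inoculate three 5 mL cultures at OD 0.05, plus a methanol-free control. Use capped 50 mL tubes, since methanol evaporates. If nothing grows within a week, add about 0.2 mM gluconate to support weak variants.
5. Transfer 1:50 at OD 0.3 to 0.5, freezing samples each time. A variant growing 20% faster gains roughly 100-fold over six transfers.
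6. As growth improves, lower induction to favour activity per enzyme, or methanol to favour affinity.
7. Reclone the pooled genes into fresh vector and host every few transfers, because host and copy-number mutants can take over.

Sequence along the way, then purify 10 to 20 enriched variants and assay both cofactors, since growth does not demand NADP specificity. If cheaters keep winning, select on plates and pick large, methanol-dependent colonies.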